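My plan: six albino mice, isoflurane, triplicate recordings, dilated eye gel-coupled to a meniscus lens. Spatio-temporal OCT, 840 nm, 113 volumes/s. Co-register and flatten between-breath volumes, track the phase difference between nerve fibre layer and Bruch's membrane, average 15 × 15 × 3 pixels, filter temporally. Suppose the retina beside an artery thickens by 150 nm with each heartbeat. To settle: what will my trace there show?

I start with what the phase responds to, which is the optical path between the two layers. Taking a refractive index of about 1.38, a 150 nm thickening gives 4π × 1.38 × 150/840, or roughly 3.1 radians. That could cross a wrapping boundary, but a heart rate of roughly 8 Hz gives about 14 volumes per beat. Successive steps should stay well below π, so I can unwrap within each between-breath segment.

Could noise or residual eye motion mimic or hide this? Both layers are recorded together, so bulk axial movement largely cancels in their difference. Lateral slip causes some decorrelation, but after registration and complex averaging over 675 pixels, even partly correlated ones, I would expect errors of roughly tens of nanometres or less. They would need to approach the full three radians to dominate. Without real thickening, I would see a nearly flat trace with small ripples.

I also wonder about moving blood, which scrambles phase within and beneath vessels. Measuring beside the artery avoids its shadow, and keeping the deep window on Bruch's membrane limits the contribution from choroidal flow.

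I therefore expect your trace to show a clear oscillation at the heart rate, roughly 7 to 10 Hz, with a peak-to-trough excursion near 3 radians. That corresponds to about 150 nm of thickness, or about 205 nm of optical path before dividing by the index. Averaging and filtering may trim the peaks slightly, so keep the first few cardiac harmonics in the passband.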